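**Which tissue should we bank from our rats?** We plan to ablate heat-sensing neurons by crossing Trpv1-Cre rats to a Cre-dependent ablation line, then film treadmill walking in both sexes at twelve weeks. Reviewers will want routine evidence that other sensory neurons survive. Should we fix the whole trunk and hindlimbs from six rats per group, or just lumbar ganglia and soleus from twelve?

**Best answer:** You are letting one gene decide which cells die, across ages and tissues where its exclusivity may never have been examined. Labels used that way often take in strangers. Microbiologists meet this when bacteria already living in a mouse share the standard genetic type of a strain they administered, and get counted as that strain.

Your strangers could be proprioceptors, which report muscle stretch and tension. Losing them might change walking in ways you would blame on missing heat or pain sensation.

In mice, embryonic Trpv1 expression lets Cre permanently mark proprioceptors that supply back muscles and contact the median motor column. Limb proprioceptors differ molecularly, so normal legs and lumbar counts cannot establish sparing. For rats this is only a suspicion, but extra soleus samples won't test it.

Keep the trunks. Against littermates, count parvalbumin neurons in thoracic and lumbar ganglia separately, innervated spindles in erector spinae and soleus, and VGLUT1 boutons on median and lateral column motor neurons.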